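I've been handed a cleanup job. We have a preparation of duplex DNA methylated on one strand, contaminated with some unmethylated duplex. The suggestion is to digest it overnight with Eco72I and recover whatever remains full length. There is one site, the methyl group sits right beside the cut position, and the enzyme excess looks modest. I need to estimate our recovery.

My instinct is to budget for almost no loss, but that assumes one methyl group protects the site. With Eco72I it only partly does. At 1.8 units per pmol, 16 hours and 37 °C, I should expect roughly half of our wanted duplex to be cut along with the contaminant. The methyl's position and my unit arithmetic offer no assurance, and switching strands won't rescue it. Strong resistance takes methylation on both.

That half is only a ballpark from short duplexes, so I need my own number before committing the stock. I'll anneal all four methylation states with our flanks and find conditions where unmethylated DNA disappears and fully methylated DNA stays. Then I'll measure the cut fraction, h, in each hemimethylated orientation. I'll use a urea gel, since I want nicks to show, and a native gel to see double-strand breaks.

Recovery should be about 1 − h times our hemimethylated input, before purification losses. If I try less enzyme or less time, I must remeasure h and recheck that the contaminant still cuts completely.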